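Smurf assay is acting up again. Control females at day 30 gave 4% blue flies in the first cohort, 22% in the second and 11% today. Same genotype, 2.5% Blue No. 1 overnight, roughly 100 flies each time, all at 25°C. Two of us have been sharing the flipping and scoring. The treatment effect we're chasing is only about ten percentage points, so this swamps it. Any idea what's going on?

I'd first suspect that you two score differently, since faint Smurfs are easily confused with flies that just have a full blue crop and gut. Sampling adds noise too (about six points either way at 95% confidence with 100 flies), but is unlikely to explain 4% versus 22%.

- Test scoring first by independently calling the same coded flies or photographs. Count only flies with dye outside the gut, through the thorax, head and legs, and agree on reference pictures.
- If you agree, compare flipping records and deaths before day 30. Older food, crowding and bacterial growth can shift gut ageing, so standardise larval density and mating, keep 20 to 25 females per vial and flip every two days.
- If husbandry matches, check dye exposure. Use one food batch and a fixed time, say 16 hours, and record dead flies separately, because Smurfs die soon after turning.

Next time, run treatment and control together in each cohort, score blind and split both groups equally between you. Aim for 250 to 300 flies per group across at least three cohorts, and analyse with cohort as a block and vial as a random effect. A moving baseline then matters much less. If it's still marginal, add a day 40 time point, when Smurfs are more common.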